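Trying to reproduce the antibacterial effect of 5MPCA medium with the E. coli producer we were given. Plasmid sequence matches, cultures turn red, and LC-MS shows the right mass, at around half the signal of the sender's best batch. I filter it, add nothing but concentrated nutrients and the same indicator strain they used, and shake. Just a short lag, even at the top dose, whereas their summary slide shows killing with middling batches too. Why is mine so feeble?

My best bet is that you're missing a reducing agent. Add fresh dithiothreitol (DTT) to 5 mM just before use. The mixture of 5MPCA and its red derivatives is more active when reduced, so a middling batch can need DTT where a strong one kills without it. This may not hold in every setup, so compare with and without DTT, including empty-vector filtrate and DTT alone. Keep the filtrate at half strength or more, and keep shaking, because activity needs oxygen.

If their middling batches kill, half the best signal should be roughly enough, although LC-MS signals only compare well on the same instrument. Ask for the exact protocol, especially DTT or other supplements, selection antibiotic, inoculum, pH, aeration and how they scored killing. Carried-over antibiotic could also account for the gap.

If DTT doesn't help, test the nutrients and aeration. 5MPCA is reactive, so amines in a rich concentrate may consume it, and phenazine toxicity depends on the cells' metabolism. A heavy inoculum can also turn killing into a brief lag. Split one fresh filtrate between your usual and better-aerated cultures, each with and without nutrients, starting at about 100,000 cells per mL. Run matching empty-vector filtrates, and check that the pH is similar.

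The next possibility is decay before or during the assay. Red color is only a rough guide, because 5MPCA's conversion products are red too. Use filtrate immediately, keep it away from light, and try an earlier harvest. Run LC-MS before and after filtering, then a few hours into a cell-free mock assay. A drop on filtering calls for a different membrane, while a drop during incubation calls for leaner nutrients or repeat dosing.

You may also be missing killing that does occur. If you're reading optical density, a large kill followed by regrowth of survivors looks just like a lag. Plate for viable counts at 0, 2, 4, 8 and 24 hours in these experiments.

If none of this restores the effect, swap filtrates on dry ice and have both labs test both, keeping a frozen and thawed portion as a control. If theirs works in your hands, the problem is your production or handling, so check that you grow the producer at 30 degrees under selection. If yours works only in theirs, it's the assay.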